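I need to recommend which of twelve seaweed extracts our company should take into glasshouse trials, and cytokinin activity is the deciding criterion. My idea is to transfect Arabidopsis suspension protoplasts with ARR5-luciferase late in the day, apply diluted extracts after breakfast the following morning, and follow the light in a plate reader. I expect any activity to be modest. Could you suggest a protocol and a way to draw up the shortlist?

Move the transfection to the morning and begin measuring that afternoon. An overnight rest increases this reporter's basal light and severely weakens its cytokinin response, so your schedule risks rejecting useful extracts. Should the loss come from luciferase collecting in the cells, the enzyme already present would be obscuring just the modest increases you want to find.

1. Transfect one batch with 3 µg of reporter and 0.5–2 µg of ARR2 plasmid per transfection. Include a reporter-only set, made up to the same DNA mass with empty vector. The reporter responds only weakly on its own because B-type response regulators are limiting. With ARR2, expect about twice the background and a cytokinin-specific signal some seven times larger, or more.

2. Lay out replicate wells for several dilutions of each extract, for matching vehicle blanks, and for 1 µM trans-zeatin as the positive control.

3. Six hours after transfection, supply 200 µM D-luciferin and take readings at five-minute intervals.

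4. After one hour of baseline, add the extracts and controls, and record for a further ten hours.

5. Calculate each activity as the area under the extract curve minus the area under its vehicle curve, using wells with the same plasmid mix. Make sure that zeatin gives a clear response before you call any extract negative.

6. Express each activity as a fraction of the zeatin response, and compare extracts at matched dilutions. Inspect the full curves and total areas in the reporter-only set, where the differences will be small.

If you later look for inhibitors in these extracts, score them both with and without ARR2. It hides the action of the inhibitory proteins ARR4, ARR7 and ARR15, and might hide other inhibitors too.

For the glasshouse, shortlist the extracts with the largest responses that clearly exceed replicate scatter in the same-day ARR2 wells.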